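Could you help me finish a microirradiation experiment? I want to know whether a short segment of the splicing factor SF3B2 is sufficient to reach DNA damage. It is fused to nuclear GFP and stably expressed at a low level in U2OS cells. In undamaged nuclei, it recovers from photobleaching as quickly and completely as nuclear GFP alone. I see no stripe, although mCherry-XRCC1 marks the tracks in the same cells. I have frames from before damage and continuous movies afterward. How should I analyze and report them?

Analyze them in the standard way, and if the traces are flat, report that the segment is not detectably recruited.

A missing stripe in a dim line can mislead when the tagged protein is mostly engaged in splicing. Few molecules can then relocate, and it may take higher expression or an inhibitor of transcription or splicing to expose recruitment. Your fusion, however, recovers from bleaching just as GFP does. It is already essentially free, so those treatments would have no occupied pool to release, and you do not need them to read this result.

1. Select nuclei by the presence of an XRCC1 track, without looking at the green response. Discard any that drift out of focus.

2. Outline the track in the red channel and copy that outline to the green channel. Also outline the whole nucleus and a similar undamaged strip.

3. Subtract background and calculate R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. The nuclear term corrects for overall fading during the movie.

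4. Repeat the calculation for the undamaged strips to set a noise threshold. Count a rise above one as recruitment, or a fall below one as exclusion, only when it passes that threshold.

5. Inspect the earliest frames individually, since averaging over a whole movie could hide a short pulse.

6. Process nuclear GFP alone at the same settings. It should show no recruitment, and it will reveal any dip caused by the damage laser bleaching the track.

7. Repeat on separate days and plot each day's mean alongside the controls.

If the fusion stays within the noise, write that this segment is insufficient for detectable recruitment under your damage conditions. Show the XRCC1 tracks and bleaching curves in support. Keep the conclusion to the segment, because full-length SF3B2 assembles into U2 and would need its own experiment.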